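Dear student,

The Xbp1 splicing assay is meant to tell you whether a treatment stresses a cell's protein-folding machinery. Yet MC3T3-E1 bone precursor cells give that signal for hours simply after being replated, possibly because spreading stretches their membranes. Lifting them without the enzyme trypsin sounds kinder, but produces much the same signal.

Electrophysiologists have a similar difficulty. Sealing a pipette onto a cultured neuron sends a calcium wave through some of its neighbours, leaving them unusually excitable for minutes. Filling the pipette with ordinary bath solution doesn't prevent this, because the trigger is mechanical.

In each case, you can remove the obvious irritant and the cells will still react to the rest of the procedure. Now to your plan.

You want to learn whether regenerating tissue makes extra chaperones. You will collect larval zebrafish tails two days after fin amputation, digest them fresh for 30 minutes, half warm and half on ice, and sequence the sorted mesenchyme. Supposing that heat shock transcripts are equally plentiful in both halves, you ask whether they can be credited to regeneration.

Your two halves differ in one irritant and share all the others. Ice corresponds to the trypsin-free lift or the harmless pipette filling, while being pulled apart alive corresponds to the replating or the touch. Any response to that shared experience drops out of the comparison. You would underestimate the artifact, and might publish a regeneration programme that began in your tube.

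Cold reduces transcription, but larval cells digested on ice still make heat shock RNA and turn on some cold-specific genes too. How much this would bias your result is unknown, so equal abundance only permits the words "origin unresolved".

To go further, include 10 mM 4-thiouridine in the digestion buffers, protected from light. Iodoacetamide treatment then makes new RNA readable as T-to-C conversions. Run an unlabeled digest for background, and label undissociated regenerating larvae for the same 30 minutes before homogenizing them. Genes heavily labeled in both may just turn over quickly. Those heavily labeled only in the digests may come from your preparation, but check them in regenerating tail tips lysed straight from labeled larvae, since whole animals can dilute a real local response.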